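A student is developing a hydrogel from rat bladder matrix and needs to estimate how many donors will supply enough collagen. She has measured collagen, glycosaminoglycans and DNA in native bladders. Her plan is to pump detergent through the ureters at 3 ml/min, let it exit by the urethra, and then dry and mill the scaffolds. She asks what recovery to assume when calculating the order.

Recovery depends on the outlet. At steady flow Q, outlet resistance R produces a lumen pressure P = QR. Stored volume V gives a turnover time of V/Q. A narrow urethra raises R, hence pressure, volume and turnover time. This plausibly explains, without proving, why filled bladders lose about half their collagen yet retain more DNA.

To lower all three, reduce R by snipping off the apex, opening it further if fluid lingers. Expect near-native collagen per milligram, but measure total collagen per trimmed scaffold in a pilot and divide the required amount by that yield.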